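In plate-based screens of protein-glycan binding, each glycan is usually tested on one carrier at one temperature, and a blank well is read as non-recognition. That inference is unsafe. With norovirus virus-like particles, the same nominal glycan can bind as a human serum albumin (HSA) conjugate and read negative as a polyacrylamide (PAA) conjugate. Glycans negative at 37°C can also bind weakly at 4°C, an observation resting on a few experiments.

Test each candidate on both carriers wherever both are available. This doubles the reagents and recovers an occasional missed ligand. As starting conditions, coat high-binding plates with 1 μg of conjugate per well in 100 mM carbonate, pH 9.6, overnight at 37°C, humidified. Block with 5% milk in PBS/0.05% Tween 20. Add your protein at 10 μg/ml, then primary antibody, then peroxidase-linked secondary, all in blocker. Allow 1 hour at 37°C for blocking and each incubation, washing three times with PBS/Tween between steps. Develop with TMB, stop with 1 N phosphoric acid and read at 450 nm.

Retest negatives with incubations at 4°C, since cooling often stabilizes weak protein-glycan interactions. Report such hits with their temperature, because the negative may still be correct at 37°C. Naturally presented glycans offer a workable cross-check: coat phenotyped saliva at 1:1,000, or compare glycosyltransferase-transfected cells with empty-vector controls. These samples carry mixtures, so they corroborate a binding pattern without identifying an exact ligand.

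Glycan binding depends on multivalency, density, linker and underlying sugars. One possible explanation for the carrier difference is that the carrier changes access to the glycan. Alternatively, the negative reagent may coat poorly, be degraded or underloaded, or carry a shorter core. A second conjugate helps whichever is right.

When conjugates disagree, check that unrelated glycans on the positive carrier stay blank, which excludes binding to the carrier alone. If they do, count the hit and name the conjugate that bound.

The carrier difference is established for Lewis b, and the temperature observation concerns H types 2 and 3, both with canine norovirus strain C33 particles. Some glycans stay negative on both carriers. For other strains, lectins and reagent lots, assume neither that the carriers are interchangeable nor that HSA is better.

By default, screen on both carriers, retest negatives at 4°C, cross-check on natural glycans, and report remaining blanks as no binding detected with the named conjugates and temperatures.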